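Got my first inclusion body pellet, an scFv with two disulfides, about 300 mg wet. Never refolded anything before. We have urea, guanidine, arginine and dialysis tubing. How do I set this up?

I'd dissolve it in guanidine and refold by dilution. You'll also need DTT and both glutathiones to get the disulfides paired correctly.

- Wash twice with buffer containing 1% Triton, then once without. Freeze half as a reserve.
- Dissolve the rest in 3 mL of 6 M guanidine, 50 mM Tris pH 8, 10 mM DTT for two hours. Spin and measure A280.
- Drip 1 mL at 5 mg/mL into 100 mL of cold, stirred 100 mM Tris, 0.5 M arginine, 1 mM EDTA and 1 mM of each glutathione, pH 8.5. Leave for 48 hours at 4 °C.
- Dialyse into PBS, spin, concentrate, isolate monomer by size exclusion and check binding.

Recovering 5 to 20% is respectable. If you get almost nothing, try stepwise dialysis through 3, 2, 1 and 0.5 M guanidine, adding arginine and oxidised glutathione from 1 M.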